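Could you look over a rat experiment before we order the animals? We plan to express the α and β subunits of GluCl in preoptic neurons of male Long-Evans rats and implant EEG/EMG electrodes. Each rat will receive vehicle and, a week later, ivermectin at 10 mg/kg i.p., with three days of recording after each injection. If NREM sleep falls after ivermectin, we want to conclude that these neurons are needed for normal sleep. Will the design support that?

Not as it stands, because your comparison adds a drug and silences neurons at the same time. In male DAT-Cre mice without a functional channel, 10 mg/kg ivermectin increases wakefulness and reduces NREM and REM sleep. That is just the result you hope for, so treat it as a risk to check in rats.

Add rats given only the β-subunit virus, which leaves them without a working channel. Screen the dose in them, beginning EEG/EMG 24 hours before injection. Try 5 mg/kg first. In those mice it silences midbrain dopamine neurons without detectably altering control sleep over 48 hours, though rats may need a different dose.

Then give both groups vehicle followed by ivermectin, matching volume and circadian time, and extend each recording to four days. Check that the controls' confidence intervals exclude a change as large as your phenotype. Subtract their ivermectin-minus-vehicle difference from that of the two-subunit rats, and test the group × treatment interaction. Base your claim on the NREM loss that remains after that subtraction.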